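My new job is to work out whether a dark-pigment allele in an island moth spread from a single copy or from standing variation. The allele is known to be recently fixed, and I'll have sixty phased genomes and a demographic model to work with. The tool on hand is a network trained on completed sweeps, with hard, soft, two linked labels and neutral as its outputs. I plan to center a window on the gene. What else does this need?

I should use the five-class network and compare its hard and soft scores. Were the allele still climbing, I'd worry about a hard sweep being read as linked, and with labs reporting different things I'd try simulated partial sweeps first. But this sweep is over. With no partial sweeps in play, five classes are about as accurate overall as nine.

I'll train under the moth's demography and use held-out simulations to see how often hard and soft get confused. Then I'll classify the pigment window and report the better-supported origin with that error rate.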